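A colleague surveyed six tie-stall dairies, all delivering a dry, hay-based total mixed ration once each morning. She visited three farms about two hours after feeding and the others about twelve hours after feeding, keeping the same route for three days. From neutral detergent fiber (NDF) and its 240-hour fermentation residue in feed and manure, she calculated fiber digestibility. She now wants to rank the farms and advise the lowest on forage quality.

Most people would rank those averages directly, but her route could create the ranking. Fecal residue (uNDF240h) and the digestibility calculated from it tend to be lowest 0–4 hours after feeding and near their peak at 12 hours, which favors her evening farms.

She should resample each herd for three days, about 8 hours after its own feeding, or average 12- and 24-hour samples. Her existing values should be labeled probably low or probably high, without numerical correction. These timings have limited support, so she should check several cows against round-the-clock composites.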